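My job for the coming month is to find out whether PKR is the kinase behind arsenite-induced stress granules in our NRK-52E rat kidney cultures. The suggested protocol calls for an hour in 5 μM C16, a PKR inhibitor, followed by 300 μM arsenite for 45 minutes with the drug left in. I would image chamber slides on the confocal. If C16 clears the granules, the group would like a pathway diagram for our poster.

The diagram would say that PKR phosphorylates eIF2α, translation stalls and granules form. Images alone can't support that. In NRK-52E cells, 5 μM C16 prevents granules without bringing eIF2α phosphorylation down, and it moves the RNA-binding proteins HuR and TIA-1 out into the cytoplasm. Perhaps those proteins keep idle mRNA soluble, or perhaps C16 acts on granule proteins through other kinases. My plan has to work either way.

First, I'll set up four conditions: vehicle, C16 only, arsenite only and C16 with arsenite. Solvent and timing will match throughout. Arsenite at our dose doubles as the positive control. I'll use previously unstressed cultures, since recent recovery from arsenite also suppresses granules in this line.

Second, I'll lyse parallel wells at the moment I fix the slides and blot for phosphorylated and total eIF2α. This is the measurement the interpretation turns on.

Third, I'll score granules by staining endogenous YB-1, which is mainly cytoplasmic to begin with.

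Fourth, I'll stain HuR and divide its mean nuclear intensity by its mean cytoplasmic intensity. I'll compare C16 with vehicle, and the combination with arsenite. A lower ratio means it has moved.

Then I'll read the results together. If granules are gone and phosphorylation is undiminished, as I expect, I won't credit reduced eIF2α signaling, whatever the HuR ratio. My first attempt after that will be a lower dose that still inhibits PKR, or PKR depletion, with no assurance that either escapes the problem. If both readouts fall, I'll still need genetic confirmation. If granules form normally, I'll carry on with routine controls and record any HuR shift as a side effect.

I could test reversibility by washing C16 out while maintaining the stress, but that wouldn't tell me its target. I'll order the antibodies and PKR siRNAs now, and put PKR on the poster only if the knockdown supports it.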